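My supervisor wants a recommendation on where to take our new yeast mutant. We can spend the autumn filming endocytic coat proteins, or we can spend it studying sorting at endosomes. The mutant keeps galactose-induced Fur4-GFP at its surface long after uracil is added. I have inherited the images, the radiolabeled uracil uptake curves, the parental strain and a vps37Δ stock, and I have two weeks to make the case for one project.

The routine follow-up would be to repeat everything in cycloheximide, but used alone that could make a sorting mutant look healthy. Fur4 can linger because it enters slowly or because it keeps coming back, and the drug suppresses the coming back. To choose a project, I need clearance measured both with and without that route.

First I will establish the block in our vps37Δ stock. I will induce with galactose for 90 minutes, shut off with glucose for 20, and record uptake. After about 60 minutes without carbon, when the surface is dark, I will split the cells into glucose and glucose plus 0.1 mg/ml cycloheximide. At 3, 10, 30 and 60 minutes I will take images and calculate 100 × uptake / pre-starvation uptake. Only the untreated half should recover. The parent cannot stand in here, since it sends internalized Fur4 to the vacuole.

Next I will prepare mutant and parent with Fur4 at the surface, using the same induction and shutoff. Separate portions will get either 40 µg/ml uracil or cycloheximide. Both trigger endocytosis, but uracil leaves recycling possible. I will follow them for up to two hours. For the drug-treated portions, I will plot percent initial uptake on a log axis against time and compare the slopes as internalization rates.

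This comparison decides the recommendation. If the mutant's slope is shallower, entry is impaired and I will propose filming the coat. If the slopes match while clearance in uracil still lags, increased recycling is the likely cause and I will propose studying multivesicular body sorting.

Since the triggers differ, I want more support before committing the autumn to endosomes. Fur4 ubiquitination at the surface should be normal, and our mutation should not make an ESCRT mutant more sensitive to 5-fluorouracil. My recommendation will also say that matching slopes leave room for a slight entry defect, and that the mechanism of the drug's block is unknown.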